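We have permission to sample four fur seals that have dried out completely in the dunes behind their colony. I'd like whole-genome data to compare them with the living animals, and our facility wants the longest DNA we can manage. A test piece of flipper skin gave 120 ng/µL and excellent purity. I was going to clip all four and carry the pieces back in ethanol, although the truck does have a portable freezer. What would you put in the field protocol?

Cut deep back muscle from every seal and put it in that freezer at −20 °C, bagged without ethanol. Collect several extractions' worth per animal, since dried muscle can give very little DNA and neighbouring pieces can differ widely.

Your flipper result shows that the DNA is plentiful and clean, but it could still be in short pieces. In mummified dolphins, frozen muscle can keep longer DNA than either skin or muscle stored in ethanol at ambient temperature. Its advantage over skin probably comes from being shielded from the elements. The same may apply to your seals, but that is an extrapolation, and even the dolphin findings are mixed. Take your flipper clips in 96% ethanol as well, so that you can test it.

Back at the bench, run each seal's two tissues in adjacent gel lanes. Favour the one with more of its DNA at high molecular weight, pooling and concentrating good replicates if the facility needs more. Before paying for full coverage, sequence lightly to check that you have seal DNA, since microbes also contribute long fragments.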